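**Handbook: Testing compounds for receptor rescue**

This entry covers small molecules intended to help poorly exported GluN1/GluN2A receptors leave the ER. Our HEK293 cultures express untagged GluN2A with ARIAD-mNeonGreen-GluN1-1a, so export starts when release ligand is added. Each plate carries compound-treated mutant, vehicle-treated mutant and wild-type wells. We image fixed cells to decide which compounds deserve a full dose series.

1. Release with 1 µM ligand for 60 minutes, keeping unreleased wells to reveal leakage.
2. Fix and stain with anti-mNeonGreen without permeabilizing. Golgi overlap could miss a rescue, because even normal GluN1/GluN2A surfaces without visibly concentrating there.
3. Divide background-subtracted surface staining by native mNeonGreen to correct for expression, then compare compound with vehicle.
4. Validate this locally, because experience elsewhere is mixed. Wild type should gain surface signal while its GM130 overlap stays level, whereas GluN1/GluN3A should gain overlap by 30 minutes.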